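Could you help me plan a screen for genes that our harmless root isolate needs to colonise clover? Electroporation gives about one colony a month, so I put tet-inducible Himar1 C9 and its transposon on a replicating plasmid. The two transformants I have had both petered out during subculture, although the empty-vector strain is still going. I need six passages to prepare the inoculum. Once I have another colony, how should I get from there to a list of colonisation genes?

Rebuild the donor first, because the screen needs a diverse library and another C9 colony will probably fade too. Leaky transposase can destroy the plasmid or disrupt essential genes, and those losses compound during expansion.

You want the most active enzyme that lasts six passages. Restore glutamine 131 to make Himar1 E137K, and add a theophylline riboswitch alongside tet control. You can offset lower activity by inducing more cells. C9 would be my first choice for brief growth on a temperature-sensitive plasmid, but your cultures already argue against it.

E137K under both controls survives passage and transposes in Chlamydia. Your host needs its own check, so run at least six selective passages beside empty-vector, transposon-only and transposase-only controls. If only the complete donor declines, drop to Q131R alone or wild type.

Test the inducers separately and together, then expand and induce. Sequence induced and uninduced samples, count unique chromosomal junctions, and pool independent inductions until that count plateaus at adequate depth. Then inoculate replicate plants and look for genes whose mutants become depleted on roots.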